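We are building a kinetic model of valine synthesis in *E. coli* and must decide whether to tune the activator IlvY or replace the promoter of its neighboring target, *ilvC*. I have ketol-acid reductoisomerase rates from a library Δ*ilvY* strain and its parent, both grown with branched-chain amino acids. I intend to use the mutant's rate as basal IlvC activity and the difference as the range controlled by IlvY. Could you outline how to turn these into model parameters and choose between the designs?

Fitting those rates immediately could build a false basal activity into every prediction. The two genes are transcribed divergently from overlapping promoters. If the library deletion damaged *ilvC* or its control region, you could underestimate basal activity and credit IlvY with too much control. I do not know that your strain has this defect, but a good fit would not reveal it.

1. Start with the construction primers. Match their homology arms to the parent genome and mark everything between them as missing. Sequence both cassette junctions if the records are unavailable.

2. Lay that interval over today's annotation of both strands, including coding regions, ribosome binding sites, promoters and IlvY binding sites. This determines whether your basal measurement is usable.

3. If *ilvC* or its control DNA is affected, label the data as a combined disruption and exclude them from the fit. Flipping out the marker will not help.

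4. In that event, make and sequence a deletion confined to the interior of *ilvY*. Where control boundaries are uncertain, make two, one starting just after the start codon and one deeper in. Different activities would suggest a local effect or leftover IlvY function, which you should resolve before modeling.

5. Measure the clean mutant alongside the parent, Δ*ilvC*, knockouts of any co-regulated genes and an unrelated mutant with the same marker.

6. Set basal activity to (clean Δ*ilvY* − Δ*ilvC*) and the dependent fraction to (parent − clean Δ*ilvY*) / (parent − Δ*ilvC*). If background enzymes vary between strains, use a double knockout for the regulator mutant's baseline.

7. Check that plasmid-borne *ilvY* alone restores activity. This test and the formulas follow from general genetic reasoning.

Then fit the model. A large dependent fraction makes tuning IlvY worth testing. A small one favors promoter replacement, provided it also holds under production conditions, since your supplements can reduce induction.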